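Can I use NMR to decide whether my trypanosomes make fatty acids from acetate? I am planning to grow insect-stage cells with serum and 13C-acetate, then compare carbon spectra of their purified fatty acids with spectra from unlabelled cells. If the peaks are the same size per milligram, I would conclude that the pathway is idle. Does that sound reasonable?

Matching spectra would show only that incorporation was below detection. In serum-grown procyclic Trypanosoma brucei, GC-MS sees no clear fatty acid 13C enrichment, although 14C-acetate enters fatty acids about as readily as sterols. That is reason to check your NMR too. Feed parallel cells [1-14C]acetate, separate their fatty acid methyl esters by thin-layer chromatography and count the band. Divide its dpm by the medium's dpm per nmol of acetate, correcting for the portion analysed, time and cell number. Base your conclusion on that rate, and report unchanged spectra as an upper bound.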